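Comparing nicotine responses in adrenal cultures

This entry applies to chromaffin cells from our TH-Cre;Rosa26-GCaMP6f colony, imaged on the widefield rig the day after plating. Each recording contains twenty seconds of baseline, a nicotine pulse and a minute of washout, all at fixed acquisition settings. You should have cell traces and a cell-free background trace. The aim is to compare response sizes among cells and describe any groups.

1. Plot peak F/F0 against background-subtracted baseline. Normalization can fail in barely fluorescent cells, probably because autofluorescence dominates F0.
2. Compare time to peak and half-width. Dim cells with normal timing suggest weak expression, even when ratios are about sevenfold lower.
3. Report brightness groups separately, because pooling amplitudes confuses labeling with calcium entry.
4. Stain for GFP and tyrosine hydroxylase, since the evidence linking dimness to expression is thin.
5. Evaluate Sox10-Cre in several mice before new projects, because TH-Cre can be patchy even with Rosa26.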